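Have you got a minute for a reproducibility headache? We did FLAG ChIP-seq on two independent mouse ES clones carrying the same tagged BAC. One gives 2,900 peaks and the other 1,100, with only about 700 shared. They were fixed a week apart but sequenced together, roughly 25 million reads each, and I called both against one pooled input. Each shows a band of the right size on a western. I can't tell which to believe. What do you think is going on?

My best bet is that one IP was more efficient, probably because of the separate fixations, and the 1,100 list is largely the strong end of the same binding profile. About 64% of it is shared, which fits. Plot both clones' signal over the union of peaks, ranked by strength. If the weaker clone shows small bumps at the sites it missed, and a lower fraction of reads in peaks, you have a sensitivity difference. Check duplication too, since 25 million reads can hide a low-complexity library.

Next is expression level. BAC copy number varies between clones, and more protein occupies more weak sites. A band of the right size doesn't settle that, so run a dilution series side by side, ideally with an antibody that also sees the endogenous protein. If they differ, favour the clone nearest endogenous levels.

The clones may also differ in karyotype or cell state. ES cells readily gain chromosomes 8 and 11, and a pooled input miscorrects both those gains and the BAC itself. Look for private peaks clustering by chromosome or within the BAC interval, which you should mask. Strong, motif-containing peaks wholly absent from the other clone would make me check morphology and Nanog for differentiation.

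For now, use the 700 shared peaks as your working set, and treat the others as provisional, more credible if they have a central motif.

For the repeat, grow both clones and the untagged parent together, and fix duplicates on the same day with fresh 1% methanol-free formaldehyde for a timed 10 minutes. Shear to 200 to 500 bp, match chromatin amounts and give each clone its own input. The parent will expose FLAG background, which can lurk among shared peaks too. Before sequencing, qPCR a few shared and private sites. If the gap disappears, it was the prep. If it persists at matched expression, bring in a third clone to break the tie.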